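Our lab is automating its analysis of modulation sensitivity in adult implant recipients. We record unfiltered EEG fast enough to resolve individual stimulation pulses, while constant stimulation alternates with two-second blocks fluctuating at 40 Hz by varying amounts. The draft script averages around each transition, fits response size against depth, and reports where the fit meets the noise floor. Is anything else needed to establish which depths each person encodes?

Your script needs a different primary measure. Transition responses are generally present only at full depth, although the auditory pathway goes on following smaller fluctuations. Your noise-floor crossing would therefore understate sensitivity, if it could be calculated at all. Build the script around the steady-state response during those two-second blocks.

Start with cleaning. Select the contralateral mastoid against Cz and bridge every pulse artifact with a straight line before any filtering.

Make validation compulsory, because leftover artifact can pass the statistics. This takes roughly twenty extra minutes per recipient, split among full-depth recordings at 34, 37, 40 and 43 Hz. Unwrapped phase lag should climb about 11–18° per hertz, equivalent to a 30–50 ms delay. If it stays flat, return "unmeasurable". Also check that phase agrees across depths without sticking at 0° or 180°.

For detection, remove the 5% of blocks with the greatest peak-to-peak range and apply Hotelling's T² to the complex 40-Hz coefficients at p < 0.05. Check that random halves agree. Output the smallest significant depth as an upper bound, since a missing response does not prove missing encoding.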